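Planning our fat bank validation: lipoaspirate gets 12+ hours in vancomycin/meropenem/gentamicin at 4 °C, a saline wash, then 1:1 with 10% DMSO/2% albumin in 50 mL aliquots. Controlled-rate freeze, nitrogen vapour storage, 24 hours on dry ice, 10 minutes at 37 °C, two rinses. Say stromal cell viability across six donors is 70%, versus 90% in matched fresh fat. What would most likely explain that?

Lipoaspirate freezes as millimetre-sized tissue fragments, with stromal cells tucked among lipid-filled adipocytes and along small vessels. DMSO has to diffuse in to protect them, and your 1:1 mix gives a nominal 5%, with fragment centres receiving it last. A 50 mL aliquot also cools and warms unevenly, even in a controlled-rate freezer. Some cells therefore form internal ice, while others are injured by dehydration and concentrated salts. Thawing that volume takes minutes, allowing ice crystals to grow, and rinsing out the DMSO adds osmotic swelling to already stressed membranes.

The day on dry ice might look suspect, since about −78 °C is above the glass transition of roughly −120 °C. To account for much of a 20-point drop, however, damage would have to accumulate quickly at that temperature. The remaining unfrozen liquid is extremely viscous there, and deterioration generally takes weeks to months. Twenty-four hours should cost little, and is unlikely to shift the mix of cell types appreciably. Ice grows far faster in the warmer subzero range that every aliquot crosses during thawing. The cold antibiotic soak should also be a minor contributor, as stromal cells in fat tolerate overnight refrigeration reasonably well.

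The most likely explanation is ordinary freeze-thaw injury, including the stress of adding and removing DMSO. Going from 90% to 70% means you retain about 78% of the fresh viability figure, which is a reasonable result for tissue frozen in bulk. I would report it as the effect of the complete banking and delivery process and keep the dry ice step as planned. If you want to improve on it, the gains are most likely to come from better DMSO equilibration, a thinner layer in the bag for faster and more even thawing, and gradual dilution at the first rinse.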